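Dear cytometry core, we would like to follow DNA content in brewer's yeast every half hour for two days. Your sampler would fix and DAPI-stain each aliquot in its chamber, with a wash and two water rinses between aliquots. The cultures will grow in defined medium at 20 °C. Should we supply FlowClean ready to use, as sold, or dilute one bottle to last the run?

The choice matters beyond cost, because your cells will sit in the vessel that the cleaner has just left. Rinsing can leave traces, and a mixture made to break down biological deposits may also attack a specimen.

With bacteria, neat and 10% FlowClean can both alter DAPI fingerprints after two rinses, probably because droplets containing protease and detergent persist. For yeast this is only a suspicion, but a change in staining could be misread as a change in the cell cycle. Nor is strength likely to buy much, since neat cleaner removes bacteria little better than water.

Please dilute it, starting with 5 mL in 495 mL of ultrapure water. We will pass this 1% solution through the whole sample path after each measurement and then rinse twice. Bacteria still carry over at about 1–4%, so don't count on 0.1%.

Send some fixed yeast ahead, too. We will measure its carryover over about ten culture and water pairs, and confirm that its DAPI and forward-scatter patterns match those from manual preparation and water-only washing.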